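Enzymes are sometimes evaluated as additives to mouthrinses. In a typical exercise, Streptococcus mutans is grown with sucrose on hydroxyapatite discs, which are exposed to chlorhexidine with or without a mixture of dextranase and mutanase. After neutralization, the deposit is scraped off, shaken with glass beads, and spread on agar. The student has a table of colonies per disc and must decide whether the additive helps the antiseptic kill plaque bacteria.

First establish whether the suspensions being plated are equally dispersed, by examining each under phase contrast. These enzymes digest the glucans that bind cells together, and aggregates that withstand beads may fall apart after digestion. The colony count equals the number of viable cells divided by their average number per colony-forming particle. A tenfold reduction in that average therefore cancels an additional 90% kill, and the table alone cannot reveal it.

The full procedure is as follows.

1. Prepare discs with vehicle (V), enzymes (E), chlorhexidine (A), and the combination (C). Count the neutralized treatment liquids and rinses along with the deposits.

2. Find E − V from the mean log10 counts. An increase suggests dispersal. No change is inconclusive, because cells washed away can offset the extra particles.

3. Estimate (C − A) − (E − V) and its confidence interval. A value below zero indicates improved killing only on the assumption that the enzymes inflate counts about equally with and without antiseptic.

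4. Image the surface, middle, and base of parallel biofilms, since enzyme action varies with depth. Compare cluster areas and single-cell numbers, and use a glucan label to verify digestion.

5. If the suspensions differ in clumping, wash away residual antiseptic and split samples from all arms. Sonicate half of each gently, for a time at which counts have stopped rising and a dispersed control culture remains unharmed. Verify that particle sizes, including chain lengths, now agree.

The subtraction and the sonication check rest on reasoning and must be validated for this material. When counts are equal at matched dispersion, conclude that no additional killing was detectable. When total counts fall despite dispersal, the fall probably understates the benefit. When counts are equal but dispersion is unchecked, say only that recoverable CFU did not differ and that separation of aggregates might have obscured killing.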